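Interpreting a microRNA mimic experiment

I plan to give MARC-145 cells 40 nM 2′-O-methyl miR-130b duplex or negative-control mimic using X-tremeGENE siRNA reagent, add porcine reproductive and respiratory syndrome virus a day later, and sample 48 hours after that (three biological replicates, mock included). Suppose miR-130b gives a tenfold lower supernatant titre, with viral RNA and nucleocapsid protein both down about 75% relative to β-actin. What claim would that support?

Infectious titre, viral RNA and nucleocapsid protein all fall together, and a tenfold drop in released virus is compatible with a fourfold drop in intracellular viral material.

Could the transfected cells simply be too unhealthy to make virus? A 40 nM dose is ordinary for a mimic, and the negative control receives the same RNA load and reagent, so any general transfection toxicity is shared. Viral RNA and protein are also measured relative to β-actin, so merely having fewer cells would not explain their decline. Toxicity would have to be both peculiar to the miR-130b sequence and severe enough to remove 90% of virus output, and nothing described points to that.

Provided the three replicates agree, the result supports the claim that introducing miR-130b before infection inhibits replication of this virus in MARC-145 cells, reducing infectious yield about tenfold at 48 hours compared with the control mimic. Whether it acts on the viral RNA or through a host target is a question for the next experiment.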